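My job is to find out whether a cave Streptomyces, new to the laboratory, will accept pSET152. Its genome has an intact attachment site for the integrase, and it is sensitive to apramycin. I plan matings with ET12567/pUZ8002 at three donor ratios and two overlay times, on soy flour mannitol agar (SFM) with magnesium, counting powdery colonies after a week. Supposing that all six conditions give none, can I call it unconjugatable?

The obvious fear is that the plasmid has nowhere to integrate, but the intact site answers that.

What bothers me more is how much my six attempts have in common. When every variation rests on one untested choice, that choice can sink them all, and a single failure gets counted many times over.

Mine share an agar, a donor and an idea of what success looks like. SFM can support an isolate's growth and still yield nothing however the mating is tuned, while casein starch agar yields readily. That knowledge rests on very little, and has no explanation, so I can't predict it for my strain. But I could be writing off a workable organism. All I could conclude is that this donor on this agar gave no typical colonies in a week.

The medium has to be compared before ratios or timing. I'll pour casein starch agar beside SFM from the start, each with 10 mM MgCl₂, and run both ET12567/pUZ8002 and S17-1, since a methylating donor can do more than ten times better. Each agar gets a plasmid-free donor control, which should stay blank. I'll wait at least ten days and pick shiny, creamy colonies too, because magnesium can reversibly stop exconjugants sporulating. Those go onto selective agar without added magnesium or calcium, followed by PCR for both junctions and loss of the empty site.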